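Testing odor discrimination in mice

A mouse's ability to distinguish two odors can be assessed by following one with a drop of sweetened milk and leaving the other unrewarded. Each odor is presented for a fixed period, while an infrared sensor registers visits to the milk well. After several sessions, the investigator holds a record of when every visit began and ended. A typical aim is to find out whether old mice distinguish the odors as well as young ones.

An animal expecting milk may remain at the well, check it repeatedly or reach it sooner. These styles differ among identically trained animals and can shift with practice or between cohorts. Time at the well, even expressed as a ratio, can therefore make a capable mouse appear impaired. The remedy is to retain all three measures and let each animal's data determine how they are combined.

1. For each trial, record the number of entries, the percentage of the odor period spent at the well, and odor duration minus latency to enter. Assign zeros when there is no activity, and adopt one latency rule for mice already there at onset.
2. Make a separate table for each mouse, with trials from both odors and all sessions as rows. When learning is slow, consider using the same late sessions for every mouse, since early variance can dominate.
3. Convert each whole column using z = (value − mean) / standard deviation. Standardizing odors or sessions separately destroys the contrasts of interest.
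4. Apply principal component analysis to each mouse's table, omitting odor labels. Calculate PC1 = w1 × z1 + w2 × z2 + w3 × z3, where the weights are that mouse's first component loadings. Reverse the sign if stronger approach scores lower.
5. Take means by mouse, odor and session. Test the age × odor and age × odor × session interactions by mixed ANOVA.
6. Present analyses of all three original measures as well, and use these to compare overall responding, which standardization removes.

An age difference that remains in PC1 is better evidence of impaired discrimination than one found only in raw measures, which may reflect style. Declare failure to learn only when all measures concur.

The procedure rests on one laboratory's work, its false-positive rate is unknown, and separate weights limit comparisons between individuals. In a new preparation, examine every animal's weights and plot PC1 against its raw curves, because the component can also pick up drift across sessions.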